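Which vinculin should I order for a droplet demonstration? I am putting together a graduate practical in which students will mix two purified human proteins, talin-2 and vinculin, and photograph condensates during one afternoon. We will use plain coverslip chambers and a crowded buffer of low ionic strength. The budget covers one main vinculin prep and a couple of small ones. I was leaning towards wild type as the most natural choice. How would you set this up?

Spend the main prep on full-length vinculin with five substitutions: N773A, E775A, K944Q, R945Q and K1061Q. Wild type makes no droplets with talin-2 in the mixture you describe. Vinculin has to open to bind talin, and the version that works has both contacts between head and tail disrupted.

Two shortcuts may tempt you. The isolated D1 domain does not work. The familiar N773A/E775A mutant probably won't either, as it tackles only one contact, and vinculin with one left intact fails to give droplets.

Have students premix the vinculin with fluorescent talin-2, dilute into pH 7.5 buffer with 50 mM KCl and 0.25% methylcellulose, and wait an hour on the bench. They should see micrometre-sized drops. Don't swap in talin-1, which yields far less condensate, and equalise salt between tubes, since salt can open talin by itself.

Use your small preps for the negative controls: wild type, and the five-site mutant with A50I added to block talin binding. Give each pair of students all three chambers.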